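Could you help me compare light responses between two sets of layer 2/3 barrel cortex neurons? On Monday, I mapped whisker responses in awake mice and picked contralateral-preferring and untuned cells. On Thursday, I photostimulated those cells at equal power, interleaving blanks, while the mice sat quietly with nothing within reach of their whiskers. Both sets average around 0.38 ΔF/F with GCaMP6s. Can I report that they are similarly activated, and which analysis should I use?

An ordinary paired comparison will do. Tuning would complicate the reading if the light had arrived during whisker stimulation. In that setting, well-driven neurons respond at about the sum of their separate responses, whereas untuned and oppositely tuned neurons come in around 0.1 ΔF/F lower than their sum. Your deflections were on Monday, and nothing touched the whiskers on Thursday. There was no coincident stimulus to recruit that suppression, so use the amplitudes as measured.

For every cell, average ΔF/F in a fixed window after the pulse, relative to its prestimulus baseline, and subtract the corresponding blank average. Apply the same window and artefact exclusions to both sets.

Then average each set within each mouse and calculate the difference between sets. Report the mean difference across mice with its confidence interval. If that interval excludes differences large enough to matter for your experiment, you can say that the sets show similar light-evoked calcium responses at this power. If it is wide, report that the means are close but the comparison is imprecise.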